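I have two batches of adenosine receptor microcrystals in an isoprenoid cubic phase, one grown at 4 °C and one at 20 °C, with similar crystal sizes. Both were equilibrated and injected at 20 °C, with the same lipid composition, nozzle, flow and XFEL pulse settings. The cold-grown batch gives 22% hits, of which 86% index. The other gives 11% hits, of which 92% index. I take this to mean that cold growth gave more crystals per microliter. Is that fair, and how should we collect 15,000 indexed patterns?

Yes, that is the sensible reading. A higher hit rate needs another explanation when the cubic phase is cold as it leaves the nozzle. It can then be stiff enough to extrude wider and build into lumps instead of breaking off under the pulses, so each shot crosses more material at the same crystal concentration. Both of your batches were equilibrated and run at 20 °C, so there is no difference in delivery temperature to produce that effect.

Compare the concentrations in the ordinary way. For hit fraction H, the mean number of crystals per shot is −ln(1 − H). This gives about 0.25 and 0.12, so the cold-grown batch holds roughly twice as many diffracting crystals per volume. Its slightly lower indexing fraction fits the occasional extra double hit.

Load that batch undiluted. It yields 0.22 × 0.86, or about 0.19 indexed patterns per frame, so plan on about 80,000 frames and your customary allowance for clogs. Watch the unit cell and merging statistics as you normally would.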